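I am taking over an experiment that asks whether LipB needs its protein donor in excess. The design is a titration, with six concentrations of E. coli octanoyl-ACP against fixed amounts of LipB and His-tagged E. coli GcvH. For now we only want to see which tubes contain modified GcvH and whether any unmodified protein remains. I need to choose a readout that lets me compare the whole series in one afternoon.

One 12% SDS gel will hold the series. I might have dismissed it, since an octanoyl group is only 126 Da, but tagged GcvH moves visibly faster once it is octanoylated. That is true with octanoyl-ACP as donor, just as with octanoyl-CoA. I must look underneath the apo band, because waiting for something to appear above it would make successful tubes look negative.

The donor could confuse me. E. coli octanoyl-ACP runs at about double its real mass on SDS gels, which puts it near tagged GcvH. Its band will strengthen across my titration whether or not any transfer happens, and the reaction will also release holo-ACP. Each of those needs its own reference lane.

I will stop the six reactions with SDS loading buffer and load them with apo-GcvH, octanoyl-ACP, holo-ACP and a no-enzyme control at the highest donor concentration. After locating the ACP bands, I will read the lower, enzyme-dependent GcvH band as product and the upper one as leftover acceptor. For later work I will use the lowest donor concentration that leaves no visible upper GcvH band.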